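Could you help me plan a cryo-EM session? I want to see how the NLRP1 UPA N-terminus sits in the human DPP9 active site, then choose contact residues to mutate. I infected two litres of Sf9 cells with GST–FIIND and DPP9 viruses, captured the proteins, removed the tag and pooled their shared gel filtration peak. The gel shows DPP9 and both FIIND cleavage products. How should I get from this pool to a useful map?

A map made straight from this pool would probably lack the very contact you want to mutate. The active site takes the N-terminus of an additional, free UPA. Your gel separates ZU5 from UPA because it denatures them, but in solution they remain tightly joined. Copurification can reflect weak binary binding alone.

Remake the sample before booking the microscope:

1. Add a third virus encoding SUMO joined directly to UPA residue 1213. Cellular SUMO proteases will uncover the native N-terminus.
2. Use M1184V FIIND to limit oligomers, and purify as before, discarding void and oligomer fractions.
3. Run the old and new pools on SEC–MALS at 0.5–1 mg/ml. Experience differs between labs, so this comparison is your own test of the requirement.
4. Fit each part of the expected double peak separately. Proceed if only the new pool has a leading species around 250–265 kDa. A value of 190–200 kDa means DPP9 alone.

Occupancy may change on grids, so classify particles without assuming that both DPP9 protomers are loaded. Choose mutations only where you see density for the inserted terminus.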